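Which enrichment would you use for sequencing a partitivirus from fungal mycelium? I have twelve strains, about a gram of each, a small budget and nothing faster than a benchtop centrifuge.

I'd use cellulose purification of dsRNA, which is cheap, suits partitivirus genomes and needs only a benchtop centrifuge.

- Grind 0.2 to 0.5 g in liquid nitrogen, saving the rest, and extract with 2x STE, 1% SDS and phenol-chloroform.
- Bring the aqueous phase to 16% ethanol, bind to cellulose powder, and wash three times with STE containing 16% ethanol.
- Elute in plain STE, precipitate, and treat with DNase and S1 nuclease.
- Check a gel for bands around 1.4 to 2.4 kb. The two segments may comigrate.

Denature at 95°C and snap-chill before random-primed RT, and tell any sequencing provider that it's dsRNA.

Without cellulose, precipitate total RNA in 2 M LiCl and recover dsRNA from the supernatant. For strains with no bands, rRNA-depleted RNA sequencing is more sensitive, though dearer.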